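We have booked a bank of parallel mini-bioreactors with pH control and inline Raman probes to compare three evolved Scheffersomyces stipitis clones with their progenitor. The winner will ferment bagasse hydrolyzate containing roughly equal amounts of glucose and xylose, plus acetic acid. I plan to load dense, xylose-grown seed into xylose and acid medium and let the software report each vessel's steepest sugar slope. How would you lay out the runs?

Make seed sugar a factor in the design, and replace the steepest slope with a rate timed from inoculation. In bagasse hydrolyzate, your clones must finish the glucose and then induce xylose metabolism under stress. Evolution may have shortened that delay without raising top speed. Xylose-grown seed bypasses the delay and the steepest slope ignores it, so either could make you choose the wrong clone.

1. Prepare two seeds of all four strains in the same defined medium, with 50 g/L of either glucose or xylose. Keep both, because glucose-grown seed alone could miss a gain in induced capacity.
2. Take the cells at an equivalent growth stage and confirm that sugar remains, as depleted glucose cultures may already be losing repression. Wash in sugar-free buffer and load promptly at OD 40–50.
3. Run each seed in 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, using identical pH and aeration settings. Spread replicates across runs. The vessels without acid show whether a switching advantage is general or specific to acid stress.
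4. Export the concentrations and compute q = (starting xylose − final xylose) / (elapsed time × mean biomass concentration). End every interval at the same time, before the fastest vessel exhausts its xylose. Log ethanol yield too.
5. Express each clone relative to the progenitor for each seed sugar, and calculate q(glucose seed)/q(xylose seed). A value near one means that switching costs little. Test the strain × seed sugar interaction before combining any results.
6. If the winners differ, advance the glucose-seed winner. Confirm it in bagasse hydrolyzate by both volumetric and specific rate, because a fast cell may still grow poorly there.

Support for this kind of reversal is narrow and its mechanism is unsettled. The interaction test and the two rankings will show whether it affects your clones.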